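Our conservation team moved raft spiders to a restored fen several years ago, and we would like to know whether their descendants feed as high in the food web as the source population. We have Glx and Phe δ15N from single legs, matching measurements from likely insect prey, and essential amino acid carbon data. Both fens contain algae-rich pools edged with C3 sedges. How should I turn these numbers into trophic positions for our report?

Count the spider's own step separately, using TP = 2 + (G − β − 1.89)/7.64, where G is Glx δ15N minus Phe δ15N. Spiders seem to increase G by only a quarter of the customary 7.6‰, so the routine formula would understate both populations by around 0.75 levels.

Obtain β for each individual from 3.4f − 8.4(1 − f), taking its algal protein share, f, from your carbon data. Protein from rotting sedge is terrestrial even when it arrives in a pond insect. Score the insects with 1 + (G − β)/7.64, using their own f and without assuming that any sit at 2.

Carry through your measurement and mixing errors, along with standard deviations of 1.39‰ on 1.89, 0.6‰ on 7.64, 0.9‰ on 3.4 and 1.6‰ on −8.4.

The 1.89 is not firmly established. Within each food channel, the gap in G between spiders and the lowest prey gives you a loose upper limit for it. Expect spiders to be about one level above their weighted diet, and mention in the report that cannibalism is undercounted.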